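Seeing a stress signal in untreated MC3T3-E1 bone precursor cells, you might decide that the culture is sick. It may just have been replated that morning. Replating switches the signal on for several hours, possibly because spreading stretches the membrane.

Likewise, a promoter tested in cotton seedlings may seem active in ordinary life when it is responding to the bacteria used to deliver it. The more effective strains provoke more wound-responsive transcription. In each case, the experimenter has supplied a stimulus without counting it as one.

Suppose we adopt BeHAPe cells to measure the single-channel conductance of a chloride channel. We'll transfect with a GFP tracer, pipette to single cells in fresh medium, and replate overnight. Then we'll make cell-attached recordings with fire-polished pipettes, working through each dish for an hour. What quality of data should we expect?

Look for the uncounted stimulus, the thing done to living cells that we will later read as their own behaviour. Our replating or inoculation is the pipetting in fresh medium. In this particular line, that promotes blebs, which can prevent gigaohm seals. Single-channel work depends on those seals, so expect few usable patches, with leak noise hiding small openings. We might conclude that a working channel is silent.

The whole-cell preparation should help here too, although it only partly relieves blebbing. Make conditioned medium well over a week in advance, by holding a confluent culture for seven more days and filtering. A day before recording, detach the cells with Versene and take them up in that medium. Sieve through 10 µm mesh, pipette as little as possible, and plate several sparse dishes in the same medium. Retire each after about 30 minutes in the bath.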